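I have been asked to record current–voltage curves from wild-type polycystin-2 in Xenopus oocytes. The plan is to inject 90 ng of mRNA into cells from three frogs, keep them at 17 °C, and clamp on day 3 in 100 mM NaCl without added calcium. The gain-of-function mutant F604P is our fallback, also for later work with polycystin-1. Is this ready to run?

I get only one look, on a date inherited from proteins that express readily. Anything slower will look broken, because a response that hasn't begun reads the same as one that never will. Blood-brain barrier models grown from mouse stem cells suffer this way: they seem leaky on the two-day human schedule, yet seal in about a week.

My deadline is day 3, and I risk calling a working channel silent. In fact, 90 ng of wild-type mRNA gives nothing detectable at days 3–5 but measurable current at day 7, possibly because the protein builds up slowly at the surface. The fallback would add a second error, since polycystin-1 roughly doubles wild-type current but lowers inward current through F604P.

I'll keep the dose, drop the fallback, inject enough spares for a week and move the booking to day 7. Old oocytes can leak, so I'll include water-injected cells of the same age and check that the dominant-negative mutant D643K, co-injected 1:1, suppresses the current.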